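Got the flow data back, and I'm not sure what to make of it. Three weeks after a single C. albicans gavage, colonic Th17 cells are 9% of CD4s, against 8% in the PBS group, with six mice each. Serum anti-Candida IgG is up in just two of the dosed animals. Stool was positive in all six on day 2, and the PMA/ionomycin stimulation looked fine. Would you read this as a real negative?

Not yet, because the mice may never have stayed colonized. Positive stool on day 2 can be inoculum passing through, and conventional mice without antibiotics often clear C. albicans within a week or two. The two IgG responders may be the only ones that carried it longer.

I'd work through it in this order:

1. Check carriage. Plate fresh stool if any mice remain, or run Candida qPCR on late stool or cecal contents. See whether burden, IgG and Th17 line up by mouse, though two responders can only be suggestive.

2. Consider a hidden response. PMA/ionomycin reveals Th17 cells of every specificity, and your 8% background, possibly driven by segmented filamentous bacteria, could swamp the Candida-specific ones. Check absolute numbers now. Next time, restimulate colonic or mesenteric node cells with heat-killed Candida and antigen-presenting cells, and measure IL-17A.

3. Repeat with sustained colonization. Give both groups penicillin (1,500 U/mL) and streptomycin (2 mg/mL) in their water from three days before gavage onward, and plate stool on days 2, 7, 14 and 21. Antibiotics also shift baseline Th17, so try a persistent isolate such as 529L if you need intact flora.

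If carriage holds for three weeks and the antigen-specific response is still flat, I'd believe the negative for that strain and model.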